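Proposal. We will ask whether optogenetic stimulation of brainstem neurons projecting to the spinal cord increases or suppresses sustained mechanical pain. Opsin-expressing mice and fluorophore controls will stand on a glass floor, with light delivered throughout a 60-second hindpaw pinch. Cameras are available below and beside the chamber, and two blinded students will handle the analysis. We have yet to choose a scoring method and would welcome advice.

Review. Your animals will have a fixed interval and several ways of reacting within it. Under those conditions, no single reaction is guaranteed to rise with intensity, because time given to one may be taken from another.

The conventional choice would be licking. However, activating pain-promoting brainstem neurons can reduce licking bouts while increasing paw shaking, which probably crowds licking out. The evidence is narrow and your neurons may differ, but licking alone could lead you to label a pathway suppressive when it amplifies pain.

I recommend three main outcomes, fixed in advance: shaking time during the pinch, licking during the pinch, and licking after release. Film a baseline with the light on and no clip, to check that stimulation alone evokes neither behavior. After release, leave the cameras running for five minutes, or longer if pilot controls need it. Have the students mark when each episode begins and ends, since individual licks are too fast to count. If stimulated mice shake more and keep licking after controls have quieted, conclude that the response is heightened, whatever licking does during the pinch.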